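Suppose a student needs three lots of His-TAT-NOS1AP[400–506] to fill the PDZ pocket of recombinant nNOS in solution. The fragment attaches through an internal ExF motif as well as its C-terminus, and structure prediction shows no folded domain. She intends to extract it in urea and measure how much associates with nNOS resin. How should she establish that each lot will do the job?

A hasty reading would count every bound fragment as a filled pocket. Resin binding includes complexes held by the anchor alone, and denaturing preparations lose only about threefold in a no-wash pulldown while losing about thirtyfold in pocket competition.

She therefore needs a signal from the pocket itself, such as polarization of a fluorescent PDZ probe. Let P, N and T be total probe, nNOS and fragment, and let Kd be the probe's dissociation constant for that nNOS batch.

1. Convert polarization to anisotropy, r. If brightness is unchanged on binding, the bound probe fraction is f = (r − r_free)/(r_bound − r_free).
2. Mass action gives the empty pocket concentration, E = Kd × f/(1 − f).
3. The pockets filled by fragment are the remainder, C = N − E − fP.
4. The competition constant is then Kc = E(T − C)/C, fitted across a titration.

Native material gives roughly 1 µM. She should purify natively with lysozyme lysis and accept each lot by comparing its Kc with a native reference measured alongside.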